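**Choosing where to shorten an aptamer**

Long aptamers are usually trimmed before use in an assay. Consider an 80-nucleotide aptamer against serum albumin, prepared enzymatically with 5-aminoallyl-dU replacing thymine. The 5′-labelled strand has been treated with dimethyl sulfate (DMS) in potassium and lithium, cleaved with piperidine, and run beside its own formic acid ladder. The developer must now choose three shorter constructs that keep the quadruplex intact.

The boundaries depend above all on correct band numbering. Aminoallyl-dU (X) is cleaved in both reactions, so treating it as a silent thymine displaces assignments toward the 3′ end. A construct based on that map may lose the first guanine tract of the real core. An essential tract may also seem dispensable when a neighbouring X band is mistaken for an unprotected guanine.

Begin by listing every A, G and X for the ladder, and every G and X for the DMS lanes. Fit these lists to the gel from an unmistakable cluster, remembering that cleavage at residue n yields n−1 labelled nucleotides. Subtract background and normalise each lane to its total signal. For guanines alone, calculate protection as 1 − (potassium intensity / lithium intensity). Then choose constructs that span all protected tracts with differing flanks, and test their binding.

X cleavage rests on limited qualitative evidence, and its strength relative to guanine is unknown. Where a boundary hinges on one uncertain band, first probe a thymine version, which should lack the X bands.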